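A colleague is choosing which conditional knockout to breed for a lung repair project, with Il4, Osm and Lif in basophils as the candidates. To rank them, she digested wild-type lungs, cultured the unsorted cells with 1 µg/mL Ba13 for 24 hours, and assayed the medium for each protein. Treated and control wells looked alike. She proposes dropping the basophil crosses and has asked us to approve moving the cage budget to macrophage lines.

The breeding decision should wait, because fully responsive basophils could have produced this plate. Ba13 targets CD200R3 and activates other basophil preparations, but at this dose it may evoke no detectable IL-4, oncostatin M (OSM) or LIF from digested lung. Expression of Cd200r3 is no safeguard. Engaging FcεRIα with MAR-1 brings out all three, even from unprimed cells of naive animals.

Changing the antibody alone could still eliminate the Lif cross unfairly. LIF is raised at 3 hours but no longer at 24, whereas IL-4 and OSM persist. The early sample also contains less spontaneously released cytokine.

She should repeat the work as follows:

1. Incubate perfused, minced lung in supplemented DMEM containing collagenase IV (1.6 mg/mL) and DNase I (100 µg/mL) at 37°C. Draw it through an 18-gauge needle at 30 minutes and stop at 45.
2. Strain at 70 µm, lyse erythrocytes, and load a 96-well plate with one million cells per well in 200 µL serum-containing DMEM.
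3. Set up MAR-1 at 1 µg/mL, Ba13 at the same dose, matched isotypes and medium alone.
4. Harvest for ELISA at 3 hours, leaving a separate set until 24 hours.
5. Confirm that MAR-1 lifts IL-4 above isotype before interpreting any negative result.

The Ba13 and late wells matter because this advice rests on limited evidence and other laboratories do not all agree. They let her verify it in her own preparation.

Any induced cytokine stays on the candidate list, but its source needs confirming before she commits cages. She should use flow cytometry to look for mast cells and other FcεRIα-positive populations, then repeat with basophils depleted or purified. MAR-1 can bind some Fcγ receptors, and neutrophils are a possible source of OSM. She can then rank the crosses by which responses depend on basophils.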